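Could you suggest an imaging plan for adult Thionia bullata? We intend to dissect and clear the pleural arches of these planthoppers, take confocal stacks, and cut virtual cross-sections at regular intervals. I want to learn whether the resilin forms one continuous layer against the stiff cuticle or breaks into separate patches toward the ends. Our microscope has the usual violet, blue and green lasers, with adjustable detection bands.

Chitinous cuticle in adult planthopper pleural arches fluoresces blue under 405 nm excitation, so a continuous blue band would not demonstrate continuous resilin. Give the resilin its own signal with Acridine Orange, which outlines it in Thionia bullata. Before clearing, leave the arches overnight in PBS containing 0.01 mg/ml dye and 1% Triton X-100. Acquire two channels, using 488 nm excitation with 520–580 nm detection for the stain, and 405 nm with 410–465 nm detection for cuticle. Judge continuity from the stained layer, and treat the blue beyond its edges as cuticle.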